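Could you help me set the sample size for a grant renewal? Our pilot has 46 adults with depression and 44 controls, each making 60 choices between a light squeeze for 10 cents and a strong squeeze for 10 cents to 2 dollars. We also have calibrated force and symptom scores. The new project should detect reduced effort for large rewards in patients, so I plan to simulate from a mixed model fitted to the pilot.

Before simulating, count the people in each group who chose hard on every trial. They can be about three times as common among patients, making patients look keener at low reward and hiding the high-reward deficit you want to detect. Normally distributed random effects may represent them poorly, and your simulations would inherit that flaw.

1. Plot individual choices by reward. Tally always-hard and always-easy responders separately, and compare groups with Fisher's exact test.
2. Fit the same mixed logistic regression with and without them, using group, reward, their interaction, age, sex, and participant intercepts and slopes.
3. From both fits, extract group contrasts and confidence intervals at each reward and for high minus low.
4. Prespecify the primary analysis and commit to reporting both. Exclusion selects on the outcome, so it can itself lower the patient mean.
5. Simulate the fixed responders as separate subgroups, across a range of plausible deficits in everyone else.

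Allow for losing a quarter of patients: if you need n flexible patients, recruit n/0.75. Labs disagree on whether this imbalance appears, so check that allowance against your pilot counts.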